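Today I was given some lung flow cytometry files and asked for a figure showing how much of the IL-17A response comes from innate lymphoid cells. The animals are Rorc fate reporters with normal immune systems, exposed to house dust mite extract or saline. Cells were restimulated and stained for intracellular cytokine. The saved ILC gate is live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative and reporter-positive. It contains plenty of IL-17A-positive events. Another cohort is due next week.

What catches my eye is that CD3 and TCRβ are the only things keeping T cells out of this gate, in mice whose T cells carry the reporter. Activated αβ T cells can downregulate both together, and some make IL-17A. They so outnumber ILCs that they could be half or more of the gate, which means I might credit their cytokine to the wrong cell. CD90 and CD127 would not separate them, but CD5 stays high when the receptor falls.

I therefore need to clean the population before measuring its output.

1. Next week I will stain CD5 in a dedicated channel, alongside CD3 and TCRβ.
2. I will rebuild the saved gate, view CD5 inside it and retain the negative cells. A fluorescence-minus-one control and the sample's own T cells will define the cutoff.
3. For each lung I will record the CD5-positive fraction, f, and obtain ILC frequency as apparent frequency × (1 − f). Exposure could change f, so every mouse needs its own value.
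4. I will calculate the ILC share as IL-17A-positive events in the cleaned gate divided by all IL-17A-positive live leukocytes. Scaling the old cytokine result by (1 − f) would be wrong, since the two fractions may respond differently.
5. I will put the CD5 plot in the figure. Today's files lack that stain, so I can only name their population by its markers and warn that it may hold many T cells.

The support for this exclusion is still narrow, so I want to verify it here. I will sort both fractions from unfixed cells and compare Trac and Trdc by quantitative PCR with αβ T, γδ T and non-T cells, remembering that these transcripts do not prove rearrangement. The retained cells should resemble ILCs from RAG-deficient reporters. I will call them ILC3s only if they also stain for RORγt.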